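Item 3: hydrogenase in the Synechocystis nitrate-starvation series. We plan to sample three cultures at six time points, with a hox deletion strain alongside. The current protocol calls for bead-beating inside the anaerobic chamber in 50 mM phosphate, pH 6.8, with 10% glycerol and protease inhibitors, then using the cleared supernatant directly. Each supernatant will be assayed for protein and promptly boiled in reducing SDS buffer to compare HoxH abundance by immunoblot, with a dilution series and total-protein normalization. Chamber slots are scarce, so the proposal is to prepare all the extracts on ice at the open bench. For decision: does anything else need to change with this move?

When a cell breaks at the open bench, its hydrogenase meets air-saturated buffer. Oxygen can quickly inactivate the nickel-iron centre and may damage iron-sulfur clusters elsewhere in the complex. That would matter if the extract were headed for an activity assay. Here, HoxH is headed for boiling SDS, where it will lose its fold and cofactors anyway. The antibody needs only the polypeptide.

Could the polypeptide disappear on the way? It spends some minutes being beaten, spun and held during the protein assay. An oxidized or loosened complex might be more accessible to proteases, and nitrate-starved cells are actively degrading protein. However, the extract is on ice with protease inhibitors and is boiled promptly, leaving little opportunity. Heating during bead-beating was already part of the chamber procedure and is no worse in air.

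Might HoxH end up in the discarded pellet? Oxygen inactivation does not ordinarily entail precipitation, and a short, cold stay in buffered glycerol gives no particular reason to expect it. Any disulfides formed between soluble proteins will be broken by the reducing sample buffer. The buffer and clearing step are unchanged, so there is also little reason for membrane association to shift.

What about the intact cells waiting their turn? A brief exposure to air can switch hydrogenase activity off, but changing the amount of HoxH requires synthesis or turnover, both of which are slow on ice. All time points will also be prepared the same way, so location cannot be confounded with starvation time.

At the blot, the deletion strain identifies cross-reacting bands and the dilution series establishes the usable signal range. Loss of phycobiliproteins during starvation changes the total-protein denominator, but that is equally true of chamber extracts, and the measurement remains HoxH per unit of extracted protein.

The chamber protects a property that this experiment does not measure. Move the preparations to ice at the open bench and leave the rest of the protocol unchanged.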